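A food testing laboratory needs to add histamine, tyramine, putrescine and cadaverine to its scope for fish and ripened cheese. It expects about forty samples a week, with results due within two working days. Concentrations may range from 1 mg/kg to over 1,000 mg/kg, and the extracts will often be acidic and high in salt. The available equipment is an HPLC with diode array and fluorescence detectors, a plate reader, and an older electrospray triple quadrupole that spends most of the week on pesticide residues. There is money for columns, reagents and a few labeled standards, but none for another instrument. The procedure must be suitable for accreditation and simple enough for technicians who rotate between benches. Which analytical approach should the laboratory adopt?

I'd use LC-MS/MS without derivatization, provided the triple quadrupole can be booked for two or three short runs a week. Extracting, diluting and injecting suits rotating technicians, and labeled standards compensate for the differences between fish and cheese. If that access can't be guaranteed within the two-day turnaround, adopt dansylation on the HPLC instead.

Homogenize a generous portion, since histamine is unevenly distributed. Extract 5 g twice with 5% trichloroacetic acid, make up to 50 mL, and centrifuge cold to remove fat. Dilute about fiftyfold in 80% acetonitrile containing labeled standards, ideally all four. This reduces the salt and acid while leaving 2 ng/mL at 1 mg/kg, so check first that the older instrument can quantify that in matrix.

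Start with a 2.1 × 100 mm amide or zwitterionic HILIC column at 0.3 to 0.4 mL/min, running from 85 to 40% acetonitrile with about 20 mM ammonium formate at pH 3. In positive mode, monitor m/z 112 to 95 for histamine, 138 to 121 for tyramine, 89 to 72 for putrescine and 103 to 86 for cadaverine. If a signal is weak, especially with an unheated probe, scan through the column for a possible acetonitrile adduct 41 units higher. If that dominates despite stronger drying, try it as the precursor, or lower the nebulizing gas and LC flow. More buffer helps if the diamines tail. Use polypropylene vials and divert unneeded eluent to waste to protect the pesticide work. Calibrate over the equivalent of 1 to 200 mg/kg, preparing a further twentyfold dilution of the raw extract alongside so high samples don't miss the deadline.

For the HPLC alternative, use dansyl chloride, 1,7-diaminoheptane as internal standard, C18 and detection at 254 nm. ISO 19343 takes this approach for histamine in fish, so it's also preferable when customers require the reference method. It takes more bench work, and acidic extracts must be made reliably alkaline. Plate kits are useful only for screening histamine here.

Validate fish and cheese separately for recovery, precision, quantification limit, matrix effects, dilution and uncertainty, including the applicable histamine limits. Run a blank and matrix control in every batch, and join a proficiency scheme early.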